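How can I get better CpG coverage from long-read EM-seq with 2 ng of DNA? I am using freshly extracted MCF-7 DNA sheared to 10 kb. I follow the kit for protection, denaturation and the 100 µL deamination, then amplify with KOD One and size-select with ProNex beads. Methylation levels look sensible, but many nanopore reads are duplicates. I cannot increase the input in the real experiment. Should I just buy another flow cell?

Remake the library, denaturing in about 67% formamide at 80 °C in place of the standard 20% at 85 °C. Another flow cell would largely reread molecules you have already seen. The hotter treatment probably breaks some long templates before PCR, and at 2 ng you have few to spare. Extra formamide lets you melt them more gently.

At the cleanup after protection, reduce your elution to 6.6 µL. Pipette in 13.4 µL formamide, incubate for 10 minutes at 80 °C and snap-cool. Set up your usual deamination directly on that mixture. The final 13.4% formamide may look alarming, but APOBEC handles it. Your subsequent purification, PCR and size selection can stay as they are.

Yield should rise. Complexity appears to improve too, though how much of that comes from denaturation is unsettled. To find out for your sample, subsample old and new libraries to the same depth and compare duplicate fractions and covered CpGs. Also make sure that apparent non-CpG methylation stays low, since incomplete deamination would inflate your calls.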